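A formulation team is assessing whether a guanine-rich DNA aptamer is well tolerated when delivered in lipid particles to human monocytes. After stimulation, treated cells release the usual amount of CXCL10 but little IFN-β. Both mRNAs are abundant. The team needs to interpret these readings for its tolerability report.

Synthesis equals message abundance times translation per message. The second factor differs between genes, so CXCL10 can persist through a global shutdown that silences interferon. Whether this aptamer causes one requires direct measurement.

Translation loads messages with ribosomes, making them heavier. Therefore, sediment cycloheximide-treated lysates through 10–50% sucrose, comparing against a thymine-substituted control. Polysome loss indicates shutdown. Spike fractions equally with foreign RNA before extraction, then divide each transcript's 2^(Ct_spike − Ct_target) by its sum across fractions. Lighter IFNB1 alongside heavier CXCL10 indicates escape. Measure viability separately before claiming tolerability.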